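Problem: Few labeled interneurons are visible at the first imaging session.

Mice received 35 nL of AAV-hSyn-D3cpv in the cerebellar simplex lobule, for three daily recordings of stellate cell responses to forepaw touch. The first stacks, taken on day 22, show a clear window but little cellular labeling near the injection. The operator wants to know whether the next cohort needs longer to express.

Remedy: Image earlier, because the cells may already have died. They are bright by days 3–4 but may last only until about day 6, or day 12 with mannitol (15%, 30 mL/kg intraperitoneally, 15 minutes before virus). Plan to finish by day 5 or day 10, respectively, and count backward. With mannitol, three daily recordings must begin by day 8, so book days 5–7. Habituate before surgery and allow three recovery days. These limits are tentative, so check pilot cells every two to three days from day 3, and finish two to three days before axons bead or cells swell or vanish.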